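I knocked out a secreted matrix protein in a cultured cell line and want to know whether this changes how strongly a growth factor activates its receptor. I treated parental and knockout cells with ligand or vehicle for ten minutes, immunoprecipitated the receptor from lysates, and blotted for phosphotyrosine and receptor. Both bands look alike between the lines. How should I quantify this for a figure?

Your precipitates include internal receptor that the ligand never reached. Losing a matrix protein can shift surface abundance while totals stay constant, so matching bands could conceal altered activation.

Label parallel, unstimulated dishes with membrane-impermeable biotin, quench, lyse, and capture with streptavidin. Blot to obtain S, surface receptor divided by a stable surface control. From your existing blots, calculate R, phosphotyrosine divided by receptor, minus the vehicle value. Scale both to parental cells within each experiment. With equal totals, R/S estimates activation per surface receptor. Plot R, S and R/S together.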